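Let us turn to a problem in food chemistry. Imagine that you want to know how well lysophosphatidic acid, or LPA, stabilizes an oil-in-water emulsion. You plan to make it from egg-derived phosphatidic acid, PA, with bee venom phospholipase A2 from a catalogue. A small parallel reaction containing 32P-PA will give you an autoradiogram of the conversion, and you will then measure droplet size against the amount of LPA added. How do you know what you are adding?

Ask what the film is able to see. It sees phosphorus, so a lipid without any leaves no mark. Monoglyceride is such a lipid, and something that runs like it can turn up when this enzyme preparation acts on fluorescent ether-linked PA. We don't know that egg PA behaves the same way, but monoglyceride is itself an emulsifier, and a fatty acid control would not cover it. You could credit LPA with another compound's work while adding less LPA than you thought.

So take your amount from a phosphate assay on the isolated LPA, because vanished PA need not all have become LPA. And before scaling up, run a plate with three lanes: an unlabelled digest, the same incubation without enzyme, and just enough monoglyceride to matter in your emulsion. Use hexane, diethyl ether and acetic acid at about 60:40:1, since phospholipid solvents bunch neutral lipids at the front. Stain with primuline, and make sure you can see the standard well off the origin.

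Now look across at that height. Two blank sample lanes let you carry on. Two spots send you back to your substrate and handling. One spot, in the digest, tells you to purify the LPA before making any emulsion.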